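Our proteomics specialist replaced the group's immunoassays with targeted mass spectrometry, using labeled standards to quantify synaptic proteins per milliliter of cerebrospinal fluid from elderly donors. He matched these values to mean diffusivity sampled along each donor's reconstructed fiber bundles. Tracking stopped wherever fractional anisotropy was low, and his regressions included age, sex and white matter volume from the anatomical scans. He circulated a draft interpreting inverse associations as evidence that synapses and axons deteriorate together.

The draft needs one more analysis to support that reading. A mass spectrometer still reports a concentration here, so any dilution by large ventricles affects it just as it would an immunoassay. Those same ventricles can add fluid signal to nearby bundles, inflating diffusivity while anisotropy stays high enough for tracking. An inverse association could follow even with white matter volume controlled.

He should measure ventricular and intracranial volumes, predict the first from the second by linear regression, and save the standardized residual. After inspecting its relation to concentrations and diffusivity, he should enter it into each protein's regression for each bundle, retaining the same donors. A pooled panel score could hide differences between proteins.

The revision should give old and new coefficients with confidence intervals, the proportional reduction (1 − new/old), and a rerun limited to cognitively unimpaired donors. Steady coefficients can be described as independent of ventricle size. Much smaller ones must be described as inseparable from enlargement. They would not establish dilution, which remains a lightly tested explanation that he could probe by normalizing to a reference protein.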